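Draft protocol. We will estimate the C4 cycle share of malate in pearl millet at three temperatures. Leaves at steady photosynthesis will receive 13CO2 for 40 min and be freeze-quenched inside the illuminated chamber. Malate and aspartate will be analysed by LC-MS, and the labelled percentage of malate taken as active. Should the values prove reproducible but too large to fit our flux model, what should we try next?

Comments. Label shifting during harvest is the usual fear, but freezing in the light takes care of it.

Look instead at the step where an undivided total becomes a single component, since anything else within that total inflates the answer. Whole-nucleus staining for the protein RPA should overstate DNA trimming in yeast for this reason, as it includes clumps that form without any trimming.

Forty minutes probably allows malate outside the cycle to label too, so you might discard a sound model. Laboratories get mixed results in maize, and millet needs its own check. Keep the late value as an upper bound and proceed as follows.

1. At each temperature, quench replicates at 0, 5, 10 and 20 s, with a few at 2 and 40 min.
2. Confirm that aspartate, your reference for photosynthetic labelling, falls in one phase to less than about 10–20% unlabelled by 2 min.
3. Regress the unlabelled percentage of malate on that of aspartate, using individual 0–20 s samples only.
4. Take 100 minus the intercept as the active percentage, and compare it and its confidence interval with the 40 min value before refitting the model.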